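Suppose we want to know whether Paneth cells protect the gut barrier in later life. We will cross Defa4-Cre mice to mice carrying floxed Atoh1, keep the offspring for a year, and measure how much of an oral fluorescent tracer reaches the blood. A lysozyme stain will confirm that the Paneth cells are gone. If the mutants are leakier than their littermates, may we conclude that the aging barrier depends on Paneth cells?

We may not, because by a year you should expect these mice to be missing much more. Goblet, enteroendocrine and tuft cells also require Atoh1, and as this cross ages, the loss extends to every secretory lineage of the small intestine. The colon goes on specifying its secretory cells. So the model keeps its regional specificity while losing its cell type specificity, and your lysozyme stain looks the same either way.

What should you add? Above all, count the cells you never meant to remove, at the age when you measure permeability. Take small intestine and colon from mutants and Cre-negative littermates, stain with Alcian blue/PAS alongside lysozyme, and add markers for enteroendocrine and tuft cells. Goblet cell loss confined to the mutant small intestine tells you that the phenotype has broadened.

Could you just use younger mice? You would still have to look. We plan for broad loss from roughly five months, but it may begin earlier.

If the other lineages are intact, make your Paneth cell claim. If they are depleted, report the leak as an effect of small intestinal secretory cell loss.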